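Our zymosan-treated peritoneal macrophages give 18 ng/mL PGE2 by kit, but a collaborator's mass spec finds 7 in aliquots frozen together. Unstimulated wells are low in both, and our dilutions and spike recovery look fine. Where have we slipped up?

You probably haven't slipped up. My best bet is that the antibody is also seeing related products made by the stimulated cells. Zymosan releases a flood of arachidonic acid metabolites, including PGD2 and thromboxane, that it may recognise, and compounds such as PGE1 and 8-iso-PGE2 cross-react substantially in some kits. Cross-reactants can dilute in parallel, leave spike recovery intact and be absent from unstimulated wells, so your checks wouldn't catch them. Nor would indomethacin, which suppresses the other COX products too. This doesn't happen with every kit or system, so test it before settling on it.

The next possibility is that the two standards disagree. A degraded or misdiluted kit standard inflates every result by the same factor, and a spike made from that standard still recovers perfectly. Third, the mass spec could be reading low through losses in handling. Deuterated PGE2 corrects for these only from the moment it is added, so ask whether it went in before extraction and whether the samples thawed in transit.

The quickest test is to swap standards and have both labs measure one blinded sample of fresh PGE2 at 10 ng/mL in your medium. If the 2.5-fold gap appears there too, the problem is calibration or recovery, and you should replace the suspect standard or fix the extraction. If you agree on that sample but still differ on supernatants, cross-reactivity is the likely answer. Ask your collaborator to look for the compounds in your kit's cross-reactivity table, including 6-keto-PGF1α, which resident peritoneal macrophages make in abundance. Multiply each concentration by its cross-reactivity to see whether it could plausibly supply the missing 11 ng/mL. For direct proof, run the kit on LC fractions and look for signal outside the PGE2 peak. Ordinary C18 cleanup is unlikely to help, because the prostanoids come through together.

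Provided the mass spec passes that check and separates PGE2 from PGD2, use 7 ng/mL for reporting and for any add-back experiments. The kit remains useful for seeing whether overall output rises or falls, reported as immunoreactive prostaglandins, but don't apply a blanket correction, since the ratio may change with treatment or cell type.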